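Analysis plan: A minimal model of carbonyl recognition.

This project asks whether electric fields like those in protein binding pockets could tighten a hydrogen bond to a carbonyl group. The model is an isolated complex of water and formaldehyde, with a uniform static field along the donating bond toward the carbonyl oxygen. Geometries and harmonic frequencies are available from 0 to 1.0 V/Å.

The primary outcome will be D(F) = E_water(F) + E_formaldehyde(F) − E_complex(F), from basis-extrapolated CCSD(T) energies. Each monomer will be optimized, dipole aligned, in the matching field so that its own stabilization is excluded. Contact length and stiffness will not define strength, because neither necessarily follows binding. The donor O–H red shift, with a monomer control, will provide qualitative support. Near 0.5 V/Å it may suggest strengthening despite flat or slightly reduced binding. Since that boundary is uncertain for this complex, we will plot shift against D and resolve disagreements in favor of D.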